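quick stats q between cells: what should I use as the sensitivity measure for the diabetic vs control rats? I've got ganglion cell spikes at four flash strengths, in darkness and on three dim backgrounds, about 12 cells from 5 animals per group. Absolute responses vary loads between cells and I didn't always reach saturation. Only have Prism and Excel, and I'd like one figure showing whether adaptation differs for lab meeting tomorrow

Use the flash strength needed to evoke a small criterion response, and take its reciprocal as sensitivity. Unlike a half-maximal measure, this doesn't need saturation.

Count spikes in a fixed window, say 300 ms, and subtract the baseline for that background. Pick a criterion most curves cross, perhaps 2 or 3 extra spikes, and interpolate against log flash strength between the bracketing points using Excel's FORECAST. Flag curves that never cross rather than extrapolating. If there are many, use the slope over the dimmest, roughly linear responses for all cells instead.

Divide each cell's sensitivities by its own dark value to remove the differences in scale, take logs, and average within each rat. In Prism, plot log relative sensitivity against log background, showing individual rats faintly behind the group means and 95% confidence intervals. A rightward shift means adaptation needs more light, while a shallower slope means weaker adaptation.

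For the test, run a two-way repeated-measures ANOVA (mixed-effects if values are missing) with n = 5 per group. Leave out darkness, which is now zero by definition. Either a group effect or an interaction suggests altered adaptation.

Add absolute dark sensitivity as an inset, since normalizing would hide diabetic cells simply being less sensitive to begin with.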